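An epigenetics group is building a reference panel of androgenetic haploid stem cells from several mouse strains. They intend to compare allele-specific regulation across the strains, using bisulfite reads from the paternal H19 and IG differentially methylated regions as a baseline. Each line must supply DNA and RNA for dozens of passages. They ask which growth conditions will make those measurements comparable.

Grow every line on feeders with 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, using 15% serum in supplemented DMEM only for the outgrowth and one or two passages. Thereafter use serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX, and sort for haploids regularly.

The schedule follows from how the reads arise. Each methylated molecule descends from a sperm mark copied at every division. Once erased, that mark is not rebuilt, even if global methylation recovers. Protection must therefore begin at plating, which explains using a Src inhibitor in place of the demethylating MEK inhibitor.

Yet the marks still erode over many passages in serum medium, so a culture artifact could masquerade as a strain difference. Exposure should thus be brief. It cannot be zero, because outgrowths begun without serum cannot be propagated. Together, these constraints confine serum to establishment.

Serum's role is inferred, as other ingredients change with it, and experience is limited to C57BL/6 and hybrid lines. Sequence both regions early and late in every strain.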